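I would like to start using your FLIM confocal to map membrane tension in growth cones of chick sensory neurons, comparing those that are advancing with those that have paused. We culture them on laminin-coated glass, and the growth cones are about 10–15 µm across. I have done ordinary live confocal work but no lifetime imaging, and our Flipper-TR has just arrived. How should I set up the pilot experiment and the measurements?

Start by comparing one lifetime per growth cone, since fine maps need much more light.

1. Stain with 0.5 to 1 µM Flipper-TR for 15 minutes in serum-free medium, and image at 37 °C.
2. Classify cones as advancing or paused from five to ten minutes of transmitted-light imaging.
3. Excite at 488 nm and 20 MHz, collecting 575 to 625 nm. Accumulate for 20 to 30 seconds at low power, then check that advance continues.
4. Pool at least 10,000 photons per cone, excluding vesicles. Fit two components and report the intensity-weighted mean.
5. Aim for ten cones per state in each of three cultures, comparing within dishes.
6. Finish by adding sucrose to 200 mM, which should shorten the lifetime.

On glass, even stationary cell edges read high, probably because they include unadhered membrane. This could make narrower cones seem tenser, so check that any difference survives excluding the outer 2 µm.

Lipid composition also affects lifetime, so confirm important differences with tether pulling.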